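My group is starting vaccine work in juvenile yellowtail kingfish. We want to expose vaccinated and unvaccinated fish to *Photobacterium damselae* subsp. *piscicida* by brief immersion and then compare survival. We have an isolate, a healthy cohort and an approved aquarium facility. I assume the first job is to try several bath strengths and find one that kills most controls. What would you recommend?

Try those strengths on fish that have been given a uniform nick in the tail. In unbroken skin the organism seems to find little way in, so expect few deaths and no orderly trend, even at 10⁷ CFU/mL.

After obtaining permission to wound, anesthetize each fish, cut the tail once by 1–2 mm with a scalpel, and transfer it straight to a two-minute aerated bath. Three weeks before the trial, test 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL this way, with roughly 20 unvaccinated fish per level in two tanks. Add uncut fish too, since the technique has had little validation. Carry forward the level producing 60–80% mortality, verify it by plating, and treat both trial groups identically and blind.

Transmission to uninjured fish is uncommon, so mark the groups and mix them evenly in tanks near 22°C. Monitor spread and handling losses with nicked, sterile-bath fish on shared and separate water. Euthanize moribund animals, and check their kidneys and those of survivors by culture and PCR. Express protection as 100 × (1 − vaccinated mortality/control mortality), remembering that the nick bypasses skin defenses.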